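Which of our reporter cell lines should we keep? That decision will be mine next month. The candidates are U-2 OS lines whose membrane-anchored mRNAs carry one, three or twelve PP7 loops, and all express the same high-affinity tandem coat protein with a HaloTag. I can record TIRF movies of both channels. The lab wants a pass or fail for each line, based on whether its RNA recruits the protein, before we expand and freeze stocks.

If I demand continuous colocalisation, I could throw away working lines. One protein sits on one loop for about 3.6 s, so blinking is what a good one-loop reporter should do.

I'll first confirm dwell in the one-loop line, using sparse label and 100 ms exposures. To distinguish departure from bleaching, I'll check that the RNA stays visible, vary the laser power and compare a weaker loop.

The pass decision needs separate movies: 100 nM ligand, with 500 ms protein and 300 ms RNA exposures every 2 s for 5 min. An mRNA counts if it colocalises for 8 s or longer even once. I need a no-loop control scoring near zero, and that duration filter must never touch my dwell data.

I should expect roughly half of the mRNAs to score with one loop, 80% with three and 95% with twelve. Those figures aren't time occupied. Nor can I blame the one-loop negatives just on brief visits, since they appear not to bind at all. Misfolding is only a possible explanation.

I'll keep lines that score near the expectation for their loop number and clearly above the control.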